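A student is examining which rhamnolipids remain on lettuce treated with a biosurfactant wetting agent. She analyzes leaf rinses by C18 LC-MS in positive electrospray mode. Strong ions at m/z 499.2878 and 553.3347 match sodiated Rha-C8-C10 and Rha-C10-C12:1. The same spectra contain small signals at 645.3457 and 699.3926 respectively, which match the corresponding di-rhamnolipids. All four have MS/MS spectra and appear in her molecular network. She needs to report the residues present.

The usual approach is to accept every formula match or to dismiss lighter ions as fragments. Both choices overlook that electrospray can apparently add rhamnose, so the first may double her list and the second may discard the actual residues.

**Question 1. What should she examine first, and why?**

She should overlay the extracted ion chromatograms of each same-chain pair, separated by 146.0579 Da. Rhamnose freed in the source probably attaches to intact mono-rhamnolipids, so correct masses, sugar losses and network membership are insufficient. Two compounds require two peaks, with the di-rhamnolipid normally first. If a weak heavier signal only mirrors the lighter one's apex and shape, she should provisionally assign the mono-rhamnolipid. Finding this for both pairs, and again in another separation, adds confidence. The test requires a gradient that resolves genuine pairs and cannot work by direct infusion.

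**Question 2. How can she tell sugar gain from sugar loss?**

Intensity cannot prove the direction, since real di-rhamnolipids fragment. She should match retention against both kinds of standard and see whether pure mono-rhamnolipid, at about the sample concentration, produces the heavier ion. This local check matters because evidence for addition is slight and no intensity threshold is established. With enough material, she could instead isolate the peak for HSQC. A single anomeric correlation near 4.6–4.8 ppm and 99–100 ppm indicates one rhamnose, although traces may escape NMR. Disproportionate loss of the heavier ion on dilution would only be supportive. Reducing cone voltage is ambiguous because either kind of heavy ion may survive better.

**Question 3. What belongs in her report?**

She should assign chains from each accepted compound's MS/MS, taking a 170.131 Da loss as a terminal saturated C10 unit and finding the other by difference. Congeners remain putative without a standard or NMR. Their coeluting partners should be listed as probable source artifacts.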